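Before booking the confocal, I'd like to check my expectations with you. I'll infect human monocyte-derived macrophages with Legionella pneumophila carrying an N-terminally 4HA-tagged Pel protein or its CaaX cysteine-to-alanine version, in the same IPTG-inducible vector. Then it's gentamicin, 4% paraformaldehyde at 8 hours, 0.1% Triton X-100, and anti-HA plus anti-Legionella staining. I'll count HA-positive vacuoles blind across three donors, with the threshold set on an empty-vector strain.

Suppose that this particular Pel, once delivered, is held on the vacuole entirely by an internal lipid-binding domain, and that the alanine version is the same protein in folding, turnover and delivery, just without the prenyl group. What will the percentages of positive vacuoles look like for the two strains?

The score depends on how much tagged protein reaches the vacuole and stays there through staining. Delivery, folding and turnover are equal by assumption, and both versions carry the domain that supplies all the retention. A difference would therefore have to arise during processing or detection.

One possibility is that Triton strips the unprenylated protein more readily. An individual lipid-binding domain may exchange within seconds, while formaldehyde fixation takes minutes, but rebinding continues while the membrane is intact and both versions exchange through the same domain. After a normal fixation of roughly 15 to 30 minutes, retention depends mainly on protein crosslinks. A protein of several tens of kilodaltons typically offers dozens of lysines, identical in the two versions, whereas a prenyl group adds only about 0.2 to 0.3 kDa and provides little anchorage once detergent removes the lipid. Any extraction should be similar for both.

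Another possibility is that induced expression saturates something. A vacuole 2 to 3 µm across has roughly 10 to 30 µm² of surface, or some tens of millions of lipids in its cytosolic leaflet. A target lipid at roughly 1% would supply hundreds of thousands of sites, against perhaps hundreds to thousands of delivered molecules. Binding sites are unlikely to run out, and both versions would meet the same ceiling if they did. The yes-or-no score could itself saturate, or include some HA inside bacteria, but either would affect the strains alike, and there is no underlying difference here to conceal.

The two strains should give about the same percentage of HA-positive vacuoles, within donor and counting variation, with both above the empty-vector background provided delivery is detectable. The absolute percentage depends on induction and staining sensitivity. That result would correctly indicate that this Pel does not need prenylation to remain on the vacuole.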